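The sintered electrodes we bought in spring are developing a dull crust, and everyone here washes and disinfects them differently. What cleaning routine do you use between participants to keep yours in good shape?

Rinse them in lukewarm water straight after use, lifting all gel with a soft toothbrush, since the crust is probably dried gel or mineral deposit. Use a little mild detergent if needed.

Disinfect with a product your electrode manufacturer approves, timing the stated contact period. Then rinse in distilled water and hang them to dry, keeping connectors dry and uppermost. Avoid long soaks, hot water, metal tools and unapproved bleach, and never rechloride sintered electrodes.

For the existing crust, try ten minutes in warm distilled water and gentle brushing. Then record briefly in saline and retire any that remain noisy or drift. Post the routine by the sink with a timer so everyone does the same thing.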